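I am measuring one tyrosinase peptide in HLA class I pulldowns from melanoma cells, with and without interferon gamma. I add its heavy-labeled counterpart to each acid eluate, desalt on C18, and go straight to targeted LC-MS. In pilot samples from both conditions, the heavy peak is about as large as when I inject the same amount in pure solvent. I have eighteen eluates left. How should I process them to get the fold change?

HLA eluates can contain hydrophilic peptides that C18 fails to hold, as well as detergents and polymers that it passes on to suppress ionization. When either affects the peptides of interest, a hydrophilic interaction tip is worth using. Either would also shrink your heavy peak, because you add the standard before desalting. Yours matches the pure standard, so keep your C18 procedure.

Add an equal amount of heavy peptide to every eluate. Condition the tips with acetonitrile, equilibrate with 0.1% trifluoroacetic acid, load, and wash with the same aqueous acid. Elute exactly as in your pilot, dry, and reconstitute in 0.1% formic acid. You are not using an iron enrichment capillary, so there is no call to add DNA digestion or esterification.

Inject in random order and integrate the same fragments for both isotopic forms. Multiply each light-to-heavy ratio by the amount spiked, then divide by the starting cell count. Calculate treated over untreated for each biological replicate, and keep watching the heavy peak as routine quality control.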